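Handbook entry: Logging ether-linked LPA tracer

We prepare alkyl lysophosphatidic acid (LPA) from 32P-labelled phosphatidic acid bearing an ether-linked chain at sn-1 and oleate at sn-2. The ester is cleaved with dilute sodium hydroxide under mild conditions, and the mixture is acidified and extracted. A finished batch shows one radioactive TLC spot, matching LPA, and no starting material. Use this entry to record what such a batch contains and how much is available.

1. Confirm the cleavage reagent. Commercial bee venom phospholipase A2 can bring phosphatase activity that turns LPA into unlabelled monoglyceride, making a lone radioactive spot misleading. This preparation uses only mild alkali, which leaves the phosphate monoester and ether intact.
2. Accept the plate as showing complete conversion. With no enzyme present, a search for monoglyceride is unnecessary.
3. Divide recovered counts by the precursor's decay-corrected specific activity, because each LPA retains its original phosphate.
4. Log that amount as LPA with accompanying fatty acid, since both enter the extract.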